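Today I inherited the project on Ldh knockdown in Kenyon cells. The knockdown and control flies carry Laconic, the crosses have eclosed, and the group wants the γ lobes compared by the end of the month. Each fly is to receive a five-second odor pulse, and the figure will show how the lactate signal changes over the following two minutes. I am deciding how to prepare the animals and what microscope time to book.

Could I collect these brains in a batch and image them later? That works when the question is a relative difference in resting level. Laconic still reports such differences after PBS dissection and 30 to 45 minutes in ice-cold 4% paraformaldehyde, so insisting on live tissue would then be an unnecessary constraint.

But my figure follows the response to an odor pulse. A fixed brain supplies one value, and dissection alone would use up much of the period I care about. This job needs ordinary live imaging.

I'll mount each fly, open a window in the head under saline, and record donor and acceptor emission before, during and after the pulse. After background correction, I'll calculate R = YFP/CFP in the γ lobes for every frame and divide by that fly's mean before the odor. A falling R means rising lactate. Air-only pulses will reveal movement artifacts and bleaching.

I'll alternate genotypes, treat each fly as one replicate, and book the live rig for the same hours on several days.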